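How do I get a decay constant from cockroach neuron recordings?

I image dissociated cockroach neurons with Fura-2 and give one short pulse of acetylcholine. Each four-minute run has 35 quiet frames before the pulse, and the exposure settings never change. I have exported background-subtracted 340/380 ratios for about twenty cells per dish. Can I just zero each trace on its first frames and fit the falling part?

There is a step to do before zeroing. Ratioing only cancels fading if both channels lose the same fraction per second, and with Fura-2 they may not. The leftover drift gets absorbed into your decay constant, making it too short when the ratio slides down and too long when it creeps up. A free offset in the fit will not fix that.

Average the cells in a dish and fit D(t) = a·exp(−bt) to those 35 frames, permitting growth or decay. Leave the end of the run out, since neurons may still hold extra calcium that would be mistaken for drift. Extrapolate, then replace each trace R(t) with R(t)·D(0)/D(t).

Now zero each cell on its corrected pre-pulse mean. Starting from the peak A at time tp, fit A·exp[−(t − tp)/τ]. Your rate constant is 1/τ.

As a check, silent neurons should remain flat for all four minutes. You can skip the correction if D barely changes over the run compared with your smallest peak.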